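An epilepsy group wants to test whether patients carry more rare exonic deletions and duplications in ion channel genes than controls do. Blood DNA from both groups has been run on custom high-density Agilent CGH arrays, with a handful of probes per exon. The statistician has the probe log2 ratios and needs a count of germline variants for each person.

The counts depend on how dosage becomes a call.

1. Against two reference copies, three copies give log2(3/2) ≈ +0.58, and one gives log2(1/2) = −1, whatever the variant's length.
2. Averaging n probes reduces independent noise σ by √n, so ADM-2 scores approximately |mean| × √n / σ.
3. Suppose σ is 0.15. An ideal three-probe duplication scores about 6.7, while an artifact of 0.32 across forty probes scores about 13.5. Any threshold that removes the artifact removes the duplication first. Choosing 8 can thus erase half the real events being counted.
4. Use the score only to nominate candidates: threshold 6, Fuzzy Zero off, at least two probes, absolute mean above 0.3.
5. Let height decide. At least a third of the probes, and two when n is three, must reach +0.5 or −0.8, just short of the ideal values.

View all profiles and confirm variants independently before counting. The derivation assumes that every cell carries the change, which excludes mosaics and tumours. The exact cutoffs have little validation, so test them on known small variants.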